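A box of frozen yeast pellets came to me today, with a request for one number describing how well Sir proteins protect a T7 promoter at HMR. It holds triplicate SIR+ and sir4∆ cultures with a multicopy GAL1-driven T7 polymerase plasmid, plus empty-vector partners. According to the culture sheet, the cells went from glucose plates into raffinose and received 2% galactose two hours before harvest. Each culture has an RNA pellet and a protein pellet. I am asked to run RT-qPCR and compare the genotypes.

Before trusting a single harvest, I need to know how long the chromatin faced the polymerase. When cells are propagated in galactose, the silenced promoter gradually leaks, and protection of a hundredfold or more can read as just two- or threefold. Such pellets would have to be replaced with freshly induced ones.

The sheet settles this. These cells first saw galactose two hours before collection, so they had no generations of exposure in which to accumulate escape. I can process the box as requested.

1. I will extract total RNA from every culture and treat it with DNase.
2. I will make cDNA with random primers, since T7 transcripts seem to be only partly polyadenylated. Parallel reactions without reverse transcriptase will reveal leftover DNA.
3. I will quantify the reporter and a stable control transcript, with a dilution series of sir4∆ RNA to show how low I can measure reliably.
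4. I will compare each strain with its empty-vector partner. Derepressed HMR makes some RNA without T7 polymerase, and I need to see that the sir4∆ signal clearly exceeds it.
5. I will blot the protein pellets for polymerase, because a difference in enzyme supply could pass for a difference in protection.
6. I will compute (reporter/control in sir4∆) divided by (reporter/control in SIR+) and show the variation among cultures. If SIR+ is too low to quantify, I will use the detection limit to state a minimum value.

The result will go out labeled as fold repression after two hours of induction. It will describe inhibition of T7 transcription at this locus, without settling whether the enzyme fails to bind or is stopped afterward. Nothing in the culture history gives me a reason to regrow the strains.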